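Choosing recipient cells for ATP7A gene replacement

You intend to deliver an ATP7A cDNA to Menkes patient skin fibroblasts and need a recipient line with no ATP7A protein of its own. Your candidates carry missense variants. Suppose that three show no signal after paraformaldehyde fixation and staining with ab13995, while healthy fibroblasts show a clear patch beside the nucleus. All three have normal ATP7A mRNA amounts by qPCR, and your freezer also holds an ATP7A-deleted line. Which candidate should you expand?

**Problem:** None of the three has yet been shown to lack protein. Roughly a third of missense fibroblast lines that fail to stain under these conditions have a normal Western band. With such a recipient, you could credit your construct with ATP7A that the cells already made. The qPCR cannot choose for you, as unstained lines with normal transcript amounts have a normal band about as often as they have exon skipping and no detectable protein.

**Remedy:** Blot the candidates before you deliver anything.

1. Prepare lysates from all three candidates, the healthy fibroblasts and the deleted line.
2. Run 25 µg of each on the same gel and transfer to a membrane.
3. Incubate overnight at 4 °C with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000, then detect with suitable secondary antibodies.
4. Identify ATP7A as the band present in healthy cells and missing from the deleted line. Check that GAPDH is comparable across lanes.

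**Reading the result:**

- A normal band rules out protein loss. Remove the line from your shortlist and label it "protein present, location unresolved".
- A weak band also disqualifies the line as a protein-free recipient. Even a slight reduction can leave cells looking blank under the microscope.
- An absent band, with good controls and loading, means no detectable protein.

For lines with weak or absent bands, sequence RT-PCR products spanning the mutated exon to see whether the apparent missense change disrupts splicing. Include healthy cells, because they skip exon 10 in some transcripts themselves.

**Decision:** Until you can blot, list each candidate as "not detected by staining, protein level unknown". Afterwards, expand one whose lane matches the deleted control. If every candidate has a band, use the deleted line as your recipient.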